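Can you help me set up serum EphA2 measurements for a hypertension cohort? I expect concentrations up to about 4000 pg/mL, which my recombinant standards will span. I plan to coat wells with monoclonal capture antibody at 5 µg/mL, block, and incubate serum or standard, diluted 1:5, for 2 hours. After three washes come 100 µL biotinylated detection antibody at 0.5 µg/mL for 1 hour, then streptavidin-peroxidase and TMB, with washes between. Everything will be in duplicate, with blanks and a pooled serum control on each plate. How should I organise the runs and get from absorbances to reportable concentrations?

I'm picturing a conventional sandwich ELISA, so I first wonder whether serum will behave like the recombinant standard. Matrix effects or antibodies bridging the two reagents could bias it, although fivefold dilution reduces these and I see no reason to expect a large error. I'd use a protein-containing diluent with nonimmune IgG, and confirm in a few sera that serial dilutions agree and spike recovery is roughly 80–120%. Both antibodies need to recognise the extracellular domain at separate sites.

Could high samples read falsely low? The wells will see at most about 800 pg/mL, and unbound antigen is washed out before detection, so a hook effect is very unlikely. The same washes remove serum biotin before streptavidin arrives.

The dilution bookkeeping is easier to get wrong. Because standards and sera are both diluted 1:5, the factor cancels if I label the standards with their concentrations before dilution. I'd multiply by five only if the curve used in-well concentrations.

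I'd therefore go ahead, putting a fresh duplicate curve on every plate, perhaps seven twofold steps from 4000 to 62.5 pg/mL before dilution, alongside blanks and the pooled control. That leaves room for 39 sera. I'd mix clinical groups across plates, keep each person's samples together, and use single-thaw aliquots and the same reagent lots. After a fixed TMB time, I'd stop with acid and read at 450 nm, subtracting a 570 nm reference and the blank. I'd fit a four-parameter logistic curve per plate, interpolate each well and average the duplicates, with no further multiplication. As working limits, I'd require standards to back-calculate within 20%, duplicate CVs below 15% and the pool within 20% of its established mean. I'd repeat failures, rerun high samples with extra dilution and correct for that extra factor, and report low ones as below the quantification limit.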